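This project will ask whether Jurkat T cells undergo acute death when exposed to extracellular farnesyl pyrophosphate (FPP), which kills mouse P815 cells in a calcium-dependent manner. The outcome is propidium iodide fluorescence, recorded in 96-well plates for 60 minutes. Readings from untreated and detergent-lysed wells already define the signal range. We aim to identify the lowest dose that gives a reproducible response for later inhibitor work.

Washed cells will receive FPP in calcium-free saline, followed 10 minutes later by CaCl₂ to 2 mM. Calcium addition will define time zero, and each trace will be divided by its baseline and compared with FPP-only and calcium-only wells. We will withhold calcium initially because it can precipitate FPP, probably lowering delivery. For P815 cells, this format needs roughly three- to sixfold less lipid than Tyrode's buffer. That benefit may not transfer and could partly reflect other buffer ingredients, so we will titrate Jurkat cells under both addition orders in saline.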